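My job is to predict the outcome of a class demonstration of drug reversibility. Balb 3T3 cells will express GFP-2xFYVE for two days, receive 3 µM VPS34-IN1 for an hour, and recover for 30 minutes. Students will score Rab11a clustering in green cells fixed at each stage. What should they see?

Even the untreated sample carries a reporter that binds the pathway under test. Such reporters can flatten a contrast, as when a tagged yeast prion fragment hides a mutation's effect on aggregate size, possibly by drawing in chaperones.

Here the drug stops PI3P production, but the probe is already hoarding that lipid. I expect scattered Rab11a throughout, which students would read as an inactive drug.

Expressed 2xFYVE itself removes the pericentriolar compartment, as Vps34 inhibition does. Normal transferrin release wouldn't show otherwise, nor would choosing pale cells ensure a cluster. I'll have the class use untransfected cells, checking that the drug drives EEA1 off endosomes. Their Rab11a cluster should disperse within the hour and return about 30 minutes after washout.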